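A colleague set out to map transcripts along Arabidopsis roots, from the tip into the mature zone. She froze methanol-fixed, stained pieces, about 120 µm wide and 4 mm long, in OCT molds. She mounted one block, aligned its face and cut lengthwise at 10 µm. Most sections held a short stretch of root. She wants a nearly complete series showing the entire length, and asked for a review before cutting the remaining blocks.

A root this fine stays within a section only if it parallels the blade's path. One degree of tilt loses over half the full-length sections, and aligning the block face leaves that tilt untouched.

She should cut a flat OCT bed on the chuck, then preserve the head angle and chuck rotation. Next she should clear old OCT from a cold root, lay it touching the bed throughout, and freeze it immediately under chilled OCT before sectioning. The evidence is slight and comes from worms, so she should first compare RNA integrity in transferred and untransferred spare roots.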